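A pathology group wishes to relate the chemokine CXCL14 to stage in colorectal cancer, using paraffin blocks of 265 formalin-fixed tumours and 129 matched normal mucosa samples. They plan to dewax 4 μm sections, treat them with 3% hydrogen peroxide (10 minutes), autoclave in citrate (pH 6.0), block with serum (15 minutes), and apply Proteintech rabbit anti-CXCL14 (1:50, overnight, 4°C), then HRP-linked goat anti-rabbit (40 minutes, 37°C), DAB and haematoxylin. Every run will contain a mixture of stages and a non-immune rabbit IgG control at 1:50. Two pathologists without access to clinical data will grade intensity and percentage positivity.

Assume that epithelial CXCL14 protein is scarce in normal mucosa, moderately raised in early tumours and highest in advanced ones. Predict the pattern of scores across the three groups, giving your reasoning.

HRP deposits brown DAB wherever antibody binds, so more CXCL14 gives stronger staining and more positive cells. Could non-specific binding distort this? Peroxide quenches endogenous peroxidase, serum reduces sticking, and the IgG control reveals general background. That control cannot exclude cross-reactivity, but to erase or reverse the assumed gradient, an unrelated antigen would have to dominate staining or vary in the opposite direction, and nothing suggests this. Mixed runs and blinded grading also keep batch and observer effects from tracking stage.

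Scores should therefore be lowest in normal mucosa, intermediate in early tumours and highest in advanced tumours, with some overlap between individual cases.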